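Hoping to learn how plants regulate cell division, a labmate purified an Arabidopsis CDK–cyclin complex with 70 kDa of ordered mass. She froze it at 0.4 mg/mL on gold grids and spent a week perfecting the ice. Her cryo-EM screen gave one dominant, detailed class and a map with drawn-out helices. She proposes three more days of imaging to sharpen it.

She should postpone that booking. Her particles appear to share one orientation, so extra images will repeat it, and tilting would recover only part of the missing information.

I recommend new grids at the same protein concentration, supplemented with 200 µM of the short, lysine-rich cryo-EM additive that resembles cyclin B1's amino terminus. This peptide has little track record and may not suit a plant complex. She should therefore screen 500 or more movies, alongside an additive-free control, and rebook once 3D refinement shows well-spread views and helices without smearing.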